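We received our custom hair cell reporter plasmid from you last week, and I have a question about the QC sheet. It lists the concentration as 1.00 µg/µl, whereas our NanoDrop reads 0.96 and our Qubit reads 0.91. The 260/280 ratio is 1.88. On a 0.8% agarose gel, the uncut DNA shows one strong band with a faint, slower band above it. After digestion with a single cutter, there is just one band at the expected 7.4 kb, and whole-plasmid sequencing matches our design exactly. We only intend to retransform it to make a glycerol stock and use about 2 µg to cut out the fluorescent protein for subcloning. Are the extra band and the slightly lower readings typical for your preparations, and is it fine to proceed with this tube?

Yes, it's fine to proceed with this tube. Both observations are normal for plasmid preparations.

The strong band is supercoiled plasmid, and the faint, slower one is most likely nicked circular DNA, or possibly a little dimer. Both forms give the same linear product with a single cutter, which is why you see just one band at 7.4 kb. Together with the matching sequence, that confirms you have the right construct.

Your readings are 4% and 9% below the listed concentration, within ordinary variation between instruments and methods. Qubit often reads lower because its dye is selective for double-stranded DNA and responds somewhat differently to supercoiled plasmid. A 260/280 ratio of 1.88 is just what you want.

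For the glycerol stock, transform 1 to 10 ng into a recA-deficient strain such as DH5α, or use NEB Stable at 30°C if the construct has viral repeats. Grow a single colony under selection, freeze it at −80°C in 15 to 25% glycerol, and check a miniprep from the same culture by digestion.

For subcloning, 2.2 µl gives you 2 µg by the Qubit reading. Digest it in 50 µl with 10 to 20 units of each enzyme for about an hour. The fluorescent protein fragment will be only about a tenth of the mass, roughly 200 ng, so elute it in a small volume after gel purification.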